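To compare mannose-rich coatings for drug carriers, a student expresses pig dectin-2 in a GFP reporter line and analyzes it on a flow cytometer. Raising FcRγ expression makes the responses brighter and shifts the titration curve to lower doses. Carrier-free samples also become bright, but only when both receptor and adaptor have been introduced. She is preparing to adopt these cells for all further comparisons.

Test the baseline by sugar competition before adopting the cells.

**Why might carrier-free samples glow?**

Additional FcRγ probably exposes recognition of the culture's own glycans, although this needs confirming for pig dectin-2.

**How can she check?**

She should compare 48-hour cultures in 25 mM mannose, 25 mM galactose and unsupplemented medium, reading GFP after a 16-hour mock stimulation. The wait lets GFP clear. Selective suppression by mannose supports recognition.

**Does a lower EC50 guarantee better measurements?**

No. Added variability can reduce transmitted information, so she should compare both lines' channel capacities using single-cell titrations.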